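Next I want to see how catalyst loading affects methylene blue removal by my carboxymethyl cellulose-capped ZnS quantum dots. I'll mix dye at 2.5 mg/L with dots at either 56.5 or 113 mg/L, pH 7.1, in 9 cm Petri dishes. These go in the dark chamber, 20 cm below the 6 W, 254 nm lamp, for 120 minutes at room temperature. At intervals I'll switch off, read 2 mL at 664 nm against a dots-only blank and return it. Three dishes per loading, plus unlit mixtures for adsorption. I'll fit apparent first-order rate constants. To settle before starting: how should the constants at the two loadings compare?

If I imagine getting a misleading comparison despite clean controls, the fault probably lies in something that happens only under the lamp. Illuminated ZnS can reduce methylene blue to its colourless leuco form, with the cellulose cap supplying electrons. Colour could then return while I take a reading, and neither the unlit mixtures nor the blank would reveal it. But these are shallow dishes in air, with roughly 250 µM oxygen against 8 µM dye. Oxygen competes for electrons and reoxidises the leuco form, so I doubt this would reverse the ranking. I'd keep the reading delay fixed and check whether a final sample turns bluer after shaking in the dark.

I also wonder about shielding, since ZnS absorbs strongly at 254 nm. For doubling the loading to bring no gain, the lower loading would have to absorb nearly all the light already. At tens of milligrams per litre and a few millimetres' depth, I roughly estimate an absorbance of a few tenths, leaving plenty for extra dots to capture. Well-dispersed dots also scatter little. An absorbance of 0.2 rising to 0.4, for example, gives about 1.6 times as much absorbed light.

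So I expect the larger apparent constant at 113 mg/L, probably by less than twofold, with 1.3 to 1.8 times as a rough estimate. I'd go ahead with equal volumes in all dishes, allow for dark adsorption, and report the constants as rates of decolourisation, which is what 664 nm measures.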